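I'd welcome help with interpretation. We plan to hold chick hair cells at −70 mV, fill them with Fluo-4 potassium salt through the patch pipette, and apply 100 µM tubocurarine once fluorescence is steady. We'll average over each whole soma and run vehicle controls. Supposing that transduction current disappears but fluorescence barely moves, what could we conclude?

A flat total can hide a responding part behind an indifferent one. In biofilm assays, a heavy ring of bacteria at the surface can mask extra growth on the well bottom when both are read together.

For dye to do that in your cells, some must sit apart from the cytosol. With Fluo-4 AM, it apparently enters apical organelles and stays bright, so one measures the lower soma, where breaking tip links roughly halves the signal. But the ester gets there by crossing membranes. Your charged salt cannot do so, and goes directly into the cytosol.

Keep the whole-soma average. With tight enough confidence limits, you could conclude that blocking transduction changes average cytosolic calcium little in cells dialysed and held at that voltage.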